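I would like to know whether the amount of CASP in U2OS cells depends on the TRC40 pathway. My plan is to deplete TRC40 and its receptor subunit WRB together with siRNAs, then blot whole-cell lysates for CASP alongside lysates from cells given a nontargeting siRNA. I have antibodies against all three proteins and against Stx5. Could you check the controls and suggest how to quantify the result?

Your comparison with control cells is sufficient. Extra care with golgins is needed when someone mutates TRC40's groove to aspartates and treats whatever still binds as background or as binding elsewhere. Lysines at the same positions then help to distinguish golgin-84, which drops, from CASP, which stays. Your experiment leaves the groove unaltered and makes no claim about how CASP binds, so those constructs would add nothing to it.

Transfect depleted and control cultures in parallel, with the same total amount of siRNA, and harvest them at similar density. Confirm that both TRC40 and WRB are depleted. Blot Stx5 too, as a known client that helps you judge whether the pathway is impaired.

Load equal protein, keep the signals within the linear range, and normalize CASP to a total-protein stain. Express each depleted sample relative to its matched control across independent transfections. A reproducible decrease, confirmed with a second set of siRNAs, supports the conclusion that CASP levels depend on the pathway. Go ahead with the double depletion as designed.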